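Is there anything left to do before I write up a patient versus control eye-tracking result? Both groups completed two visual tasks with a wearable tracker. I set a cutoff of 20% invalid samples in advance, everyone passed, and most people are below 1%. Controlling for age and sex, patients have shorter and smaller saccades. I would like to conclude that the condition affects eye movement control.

First find out whether the result survives adjustment for data loss. Saccades fill only a small part of a recording, so even 1% loss can damage many if it clusters around them. Longer ones are likelier to meet a gap, which can pull down the averages of the worse-tracked group. A cutoff does not prevent this.

For each task, calculate everyone's invalid percentage over the analyzed interval, compare groups with a rank-sum test, and plot your outcomes against it. Then, with one mean per person, fit:

`outcome ~ group + age + sex + percent_invalid`

Keep loss continuous, and include it even if symptoms cause it. A symptom that disturbs the tracker need not disturb the eyes.

Publish the original estimate, the adjusted estimate and the loss slope, all with confidence intervals. Check that losses overlap between groups, and repeat without any dominant recordings.

If the effect disappears, report that it is inseparable from tracking quality. That does not prove it false, since sicker patients may also lose more data. Direct evidence for the truncation mechanism is thin, so let your two fits show how much loss matters here.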